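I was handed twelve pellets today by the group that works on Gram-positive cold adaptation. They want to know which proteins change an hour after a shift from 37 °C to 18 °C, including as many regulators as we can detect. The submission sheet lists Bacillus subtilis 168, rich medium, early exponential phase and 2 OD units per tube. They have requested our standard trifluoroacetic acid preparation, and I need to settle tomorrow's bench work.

Seeing a Gram-positive organism reminds me that a short acid treatment can give far fewer peptides than bead-beating in Staphylococcus aureus, with no hint from killing or protein yield. That shortfall does not follow from the Gram stain, though. These are growing Bacillus cells, for which the two methods reach similar depth, so I will do as requested. Each tube gets 50 µL of neat acid for 5 minutes at 55 °C, followed by 450 µL of 2 M Tris base, and then goes into our normal digest.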